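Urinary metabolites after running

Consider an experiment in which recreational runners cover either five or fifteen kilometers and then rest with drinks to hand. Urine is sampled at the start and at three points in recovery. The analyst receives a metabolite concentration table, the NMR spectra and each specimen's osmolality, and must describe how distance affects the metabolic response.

Osmolality correction is appropriate only for compounds that remain measurable in watery urine and become weaker as the urine does. Applied to a fixed background signal, it turns a fivefold dilution into a fivefold increase. Whichever group drinks more then seems to respond more strongly. Creatinine and probabilistic quotient normalization share this defect, so their agreement offers no reassurance.

Measurability is established first. Review the fitted peaks in the thinnest specimens and tabulate results below the quantification limit by distance and time, since good baseline detection says little about recovery. Widespread failure excludes a compound from the affected comparisons. Scattered low values are retained with flags, and nondetects are handled as censored observations. A substantial part of the panel may be lost.

Dependence on dilution is established next, by graphing raw concentration against osmolality on logarithmic axes, overall and within groups. A slope close to one justifies taking log(concentration/osmolality). A flat, narrow band calls for separate analysis without division. This is a judgment with no validated threshold, so revisit any final time course that resembles 1/osmolality.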